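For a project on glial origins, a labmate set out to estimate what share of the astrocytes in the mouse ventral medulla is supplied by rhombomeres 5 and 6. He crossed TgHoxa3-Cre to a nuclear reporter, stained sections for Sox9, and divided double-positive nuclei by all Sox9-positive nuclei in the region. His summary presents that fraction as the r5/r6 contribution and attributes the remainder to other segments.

His fraction may be too low. The driver captures r5 and rostral r6, so any astrocytes from caudal r6 were credited elsewhere. He should recount using MafB-Cre, which covers both segments completely, after confirming its embryonic extent against the Egr2-Cre r5 stripe and checking for late Cre expression. With the same reporter throughout, the MafB-Cre fraction estimates the total, and its excess over TgHoxa3-Cre suggests the caudal r6 share, assuming similarly efficient recombination. Egr2-Cre counts help separate r5 from rostral r6. Until then, his summary should list caudal r6 as untested.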